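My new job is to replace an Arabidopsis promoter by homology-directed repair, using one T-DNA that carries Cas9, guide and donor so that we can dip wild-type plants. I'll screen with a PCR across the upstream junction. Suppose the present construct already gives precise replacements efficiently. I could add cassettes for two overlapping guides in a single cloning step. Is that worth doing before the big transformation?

I could spoil a working construct. With an efficient guide at Arabidopsis ROS1, going to three or four cassettes cuts precise yield severalfold, yet junction PCR still looks healthy. That is in plants already expressing Cas9, unlike mine, and labs' findings vary, so I need my own comparison.

I'll dip otherwise identical constructs together, carrying one or three cassettes of my best guide, and collect several hundred transformants apiece. Only correct full-length products from primers beyond both arms will count. Until then, I'm leaving the extra guides out of production.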